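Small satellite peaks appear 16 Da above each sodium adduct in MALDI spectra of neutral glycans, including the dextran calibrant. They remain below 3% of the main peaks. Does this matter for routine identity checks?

No, these are almost certainly potassium adducts, which sit 15.97 Da above the sodium adducts. Their presence in the dextran points to trace potassium in the matrix, water or target, and below 3% they won't affect routine identification. Keep assigning from the sodium peaks.

Just avoid calling them extra glycoforms, since a hexose in place of a fucose also adds 16 Da. If one ever looks unusually large, respot with about 1 mM NaCl in the matrix. A potassium adduct will shrink relative to the main peak, while a real glycoform will keep its ratio.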